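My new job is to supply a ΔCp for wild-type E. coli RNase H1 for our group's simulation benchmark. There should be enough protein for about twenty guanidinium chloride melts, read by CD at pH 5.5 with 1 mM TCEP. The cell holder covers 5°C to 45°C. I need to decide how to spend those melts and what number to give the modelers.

My instinct is to load up both temperature extremes, since they constrain curvature best. Here that would backfire. Wild-type apparent ΔG goes level below 15°C, so heavily sampled cold points would straighten the fitted curve and depress ΔCp.

Could I rely on the TCEP, or on the cysteine-free protein's normal curve? No, the plateau occurs with reductant present, and it depends on C63, which that protein lacks.

I'll spend fourteen melts on duplicates at five-degree steps from 15°C to 45°C. The other six will be triplicates at 5°C and 10°C, so I can see what our own construct does there.

Each melt gets a two-state fit. Then I'll fit Gibbs-Helmholtz to the warm free energies and plot the cold ones against its prediction interval.

Others have cut at 15°C, though without establishing that it beats the full range for accuracy. I'm also giving up leverage on the curvature, so I'll run the inclusive fit too. The modelers will get the warm-range ΔCp, its uncertainty, the cold values, and the difference between the fits.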